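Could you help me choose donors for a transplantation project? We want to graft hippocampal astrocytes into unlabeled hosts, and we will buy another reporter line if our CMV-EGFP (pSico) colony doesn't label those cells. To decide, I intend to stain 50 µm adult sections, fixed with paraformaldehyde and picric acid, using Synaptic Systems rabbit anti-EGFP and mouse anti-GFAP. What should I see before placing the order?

Base the purchase on sections that were heated before antibody was added. An ordinary stain of this hippocampus gives strong signal in many neurons and little in astrocytes, which could persuade you to replace a line that does label them. After heating, astrocytes in both CA1 and dentate gyrus stain consistently and much more strongly.

1. Collect sections from reporter mice and from animals without the transgene, and treat them alike throughout.
2. Block them, then hold them at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine.
3. Apply both primaries at 1:1,000 in blocking buffer for 12 hours at 4°C.
4. Wash, add fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount.
5. Image at fixed settings, accepting a GFAP cell as labeled only if its EGFP signal exceeds that in the nontransgenic tissue.

Bright neurons cannot validate the stain for astrocytes, and extra time in Triton won't rescue it. Hold the order, and keep your colony as the donor candidate if its heated astrocytes clear the control.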